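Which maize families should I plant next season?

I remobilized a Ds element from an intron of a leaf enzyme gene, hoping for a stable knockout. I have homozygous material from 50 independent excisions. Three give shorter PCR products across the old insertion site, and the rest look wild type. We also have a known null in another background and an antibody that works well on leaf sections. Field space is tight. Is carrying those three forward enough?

Best answer: Test all 50 for the enzyme before deciding. Your gel reports only the approximate length between two primers. A small lesion, or one elsewhere in the gene, could abolish expression while the band and every exon look fine. Support for this comes from very limited Drosophila evidence, so only your own staining will show whether it applies here.

Make sure the null gives no specific signal, then process each family with null and wild-type sections. Keep exposures below saturation and define S as mean tissue intensity minus background in the same image. The fraction remaining is (S_family − S_null)/(S_wildtype − S_null). Plant every family that repeatedly falls below the spread of wild-type plants, regardless of its band.

Cross those to your null and check for failure to complement, using the corresponding heterozygotes for comparison. Afterwards, sequence the full gene with its introns against the progenitor, since differences from the reference may just be inbred polymorphisms. Keep your three deletions too, because inactive protein can still stain. Any revertant control needs normal staining and phenotype.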